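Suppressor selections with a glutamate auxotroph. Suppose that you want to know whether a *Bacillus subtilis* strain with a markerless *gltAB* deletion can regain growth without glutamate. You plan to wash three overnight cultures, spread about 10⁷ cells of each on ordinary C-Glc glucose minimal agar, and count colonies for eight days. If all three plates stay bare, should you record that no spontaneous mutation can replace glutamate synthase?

No. Expect bare plates from this many cells on C-Glc, which contains 25 mM ammonium sulphate. The same strain does yield suppressors on plates richer in nitrogen. Urea alone brings up a few, roughly fivefold ammonium brings up considerably more, and the combination is the most productive.

To correct the selection:

1. Pour C-Glc with ammonium sulphate raised to 134 mM and urea added to 74 mM. CGXII agar at these concentrations also works.
2. Spread about 10⁷ washed cells per plate.
3. Keep the plates at 37°C for eight days.
4. Collect colonies around day three and again at the end. The early ones have mostly lost the repressor AnsR, while later ones can carry an amplification of the aspartase gene *ansB*.

These mutants assimilate ammonium through aspartase, a less efficient route than the native one. Whether the added nitrogen helps them arise or helps them grow into colonies is unsettled, but the remedy works in either case. Record the blank as applying to that medium and inoculum, and repeat on the supplemented agar.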